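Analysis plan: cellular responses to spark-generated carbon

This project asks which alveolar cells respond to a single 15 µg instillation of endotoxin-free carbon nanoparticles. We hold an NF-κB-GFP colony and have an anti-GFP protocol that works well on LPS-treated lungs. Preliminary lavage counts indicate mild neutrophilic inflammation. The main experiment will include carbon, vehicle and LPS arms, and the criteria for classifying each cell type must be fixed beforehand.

Classification will rest on target-gene qPCR in isolated populations. GFP histology will be descriptive only, because carbon sections may resemble vehicle sections in all cell types despite inflammation. Success with LPS does not show that the stain detects weak activation.

We will collect type II cells and sorted, neutrophil-free macrophages at 12 hours, plus macrophages at 3 and 6 hours. Each arm and time will have at least four independent preparations, with pooled lungs treated as one.

The panel comprises Cxcl1, Cxcl2, Cxcl5, Tnf, Il1b, Nos2, Nfkbia and Nfkbiz. With ΔCt defined as target Ct minus the mean of the Actb and Hprt Cts, we will tabulate 2^(−ΔCt) and the fold change, 2^(−ΔΔCt), against the corresponding vehicle fraction.

Reproducible induction of several genes will count as a response even if staining is blank. We will record no detectable response only when the panel stays flat at all sampled times yet rises with LPS. These results will not prove NF-κB activity or identify the initiating cell, and type I cells will be listed as untested.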